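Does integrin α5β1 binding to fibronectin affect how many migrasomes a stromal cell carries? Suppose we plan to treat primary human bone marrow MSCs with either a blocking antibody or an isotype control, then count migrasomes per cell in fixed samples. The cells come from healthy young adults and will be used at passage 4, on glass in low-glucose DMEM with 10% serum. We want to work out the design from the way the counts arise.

Begin with a single cell. It leaves retraction fibres when it crawls or when it pulls back an edge while stationary. Migrasomes develop on those fibres, and some later detach. For the migrasomes attached at fixation, we can therefore write:

Number present = number formed − number detached or otherwise lost.

The surface affects this balance. At 24 hours, these MSCs carry more migrasomes on poly-L-lysine than on fibronectin, laminins, collagen IV or bare glass, although which term changes is unresolved. When the only goal is more migrasomes per cell to image, it follows that one should use poly-L-lysine at 5 µg/cm² and fix at about 24 hours.

Here, however, the quantity we want is a difference:

Effect = mean count with blocking antibody − mean count with control antibody.

That difference answers our question only if the control cells are binding the ligand we have named. Fibronectin is thus part of the hypothesis. Replacing it would change the interaction under test, and a larger count could not make up for that. The ordinary design follows directly.

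1. Coat all the glass with fibronectin at 5 µg/cm², so both groups meet the same ligand.
2. Seed equal numbers of cells and let them attach. Add blocking or control antibody at matched concentrations, and check that cells remain attached in both groups.
3. Fix at about 24 hours after seeding. On this surface, counts per cell shrink from 24 to 72 hours as detached migrasomes grow more numerous, so delay brings no benefit.
4. Use fluorescent wheat germ agglutinin to locate swellings along fibres, at branch points and at ends, and confirm them by TSPAN4 staining.
5. Count at least 50 cells per treatment, repeat in independent cultures, and calculate the difference within each culture.

Run both groups on fibronectin, and read the difference as the effect of the blockade on migrasomes present at 24 hours.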